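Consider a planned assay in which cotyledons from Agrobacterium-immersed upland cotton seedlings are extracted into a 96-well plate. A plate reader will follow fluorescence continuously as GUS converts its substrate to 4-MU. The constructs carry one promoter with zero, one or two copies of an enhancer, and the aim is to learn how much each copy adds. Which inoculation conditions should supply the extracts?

Each calibrated slope, divided by protein, gives activity A. Net signal is S = A(construct) − A(promoterless), using the same strain. Subtraction removes background, but leaves any promoter response to inoculation. We therefore need measurable S with little stress.

For GhGPX1, the sole promoter behind these proportions, S runs roughly 1 : 2.5 : 10 across GV3101, EHA105 and LBA4404. Wound-marker induction rises in the same order, so maximizing S also maximizes that induction. Tween 20 at 0.01% increases S alone, while Silwet L-77 increases both. Hence use EHA105 with Tween, trying LBA4404 when slopes are too shallow and stress cannot confound the enhancer comparison.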